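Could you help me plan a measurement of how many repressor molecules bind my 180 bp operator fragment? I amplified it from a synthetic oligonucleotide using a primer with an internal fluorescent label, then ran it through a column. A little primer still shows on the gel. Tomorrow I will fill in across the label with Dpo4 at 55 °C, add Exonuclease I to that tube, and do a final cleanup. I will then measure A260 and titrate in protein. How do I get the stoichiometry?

Absorbance counts all the DNA in a sample, including primer dimers, and your preparation could create them. Dpo4 stays active when you cool to 37 °C for digestion, so it can extend briefly paired primers before they are degraded. The resulting duplexes resist Exonuclease I and may survive the column. You would overestimate the operator concentration and could underestimate the number of repressors bound.

1. Put the fill-in reaction through a column as soon as it leaves 55 °C to remove Dpo4 and dNTPs. This matters most, and you could omit it only if primers were undetectable.
2. Add ThermoPol buffer to 1X and Thermolabile Exonuclease I at 0.5 µl per 100 µl. Allow 4 minutes at 37 °C, then 1 minute in a preheated 80 °C block, and purify again.
3. Compare undigested and digested aliquots by native and denaturing PAGE. Dimer yields have not been established, so you cannot apply a standard correction. Gel-purify if new short bands appear.
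4. Measure A260, then titrate with DNA well above the dissociation constant. At the saturation breakpoint, divide the molar concentration of active repressor by that of the fragment.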